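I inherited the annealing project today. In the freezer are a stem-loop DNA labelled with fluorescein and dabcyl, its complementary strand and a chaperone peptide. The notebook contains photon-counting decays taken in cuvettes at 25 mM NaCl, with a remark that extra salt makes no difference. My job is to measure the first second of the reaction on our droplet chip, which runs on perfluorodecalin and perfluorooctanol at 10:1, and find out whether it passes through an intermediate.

My biggest decision is the buffer. That notebook remark only covers cuvettes, which have no oil interface. In these droplets, low salt can distort a hairpin's decay, and more salt restores it. I might have guessed that screening would encourage adsorption and make matters worse, but that gets the trend backwards.

1. I will start with 1 µM hairpin in 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2. Every aqueous syringe gets this buffer so that mixing cannot lower the salt.

2. I need fresh decays of stem-loop and duplex, each with and without peptide, on the chip and in a cuvette. I will dilute peptide and DNA before they meet to avoid aggregation.

3. I will call it a match if amplitude fractions agree to about 0.03, stem-loop lifetimes to 10–20% and the duplex lifetime to about 3%, with reduced chi-squared below 1.1 in a shared fit.

4. Since 150 mM comes from just one system, mine may need more. I will titrate upward in both formats, and if they never converge, revalidate with a better-passivating surfactant. The peptide must still bind at whatever salt I choose.

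5. I will read equilibrated samples at several places along the channel. Any drift there would masquerade as kinetics later.

6. Then I can mix reactants, converting distance to time with the measured droplet speed. I will fit F = (1−α)F_start + αF_product, convolved with the instrument response, where α is the product fraction. Each reference stays fixed, with amplitudes summing to one. This assumes the starting conformers exchange much faster than they react.

7. If structured residuals come and go, I will use F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with intermediate fraction β and one τ for all curves. A bright intermediate could pass for product, so I also want longer stopped-flow traces.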